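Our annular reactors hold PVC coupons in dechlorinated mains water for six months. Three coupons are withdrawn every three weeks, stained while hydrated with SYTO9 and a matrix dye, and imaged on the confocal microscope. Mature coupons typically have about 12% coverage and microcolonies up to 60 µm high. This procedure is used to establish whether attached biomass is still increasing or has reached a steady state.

The usual practice is to total the fluorescent voxels and call a level curve steady state, but this assumes that microcolonies stain to their centers. Even films as slight as ours can contain unstained cores, so cell numbers may rise severalfold unnoticed.

1. Optimize staining on the oldest available growth. Raise concentration or time until cores stop gaining brightness, and include a sterile coupon because background may also rise.
2. Divide every coupon between imaging and extraction. Never omit this, because three imaged replicates can agree while sharing one error.
3. Sonicate the extraction piece for about three minutes in filtered, dechlorinated water. Scrape, rinse and combine the liquids to collect what remains attached.
4. Obtain total counts by flow cytometry with SYBR Green I, and intact counts with propidium iodide added. Subtract ATP in a 0.1 µm filtrate from total ATP to exclude the extracellular fraction. Convert each result using concentration × pooled volume ÷ sampled area, so that pieces are comparable.
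5. View XZ and YZ planes through the largest microcolonies at every withdrawal. This is the essential image check, since a bright roof conceals a dark core in projection.
6. Compute foreground voxels × voxel volume ÷ imaged area. Where cores are dark, label this a lower bound and repeat with outlines filled slice by slice. Keep both values, because filling can add real cavities.
7. Compare the trends. When counts and ATP rise alongside flat biovolume and hollow microcolonies, report continued growth and use the images for structure. Coverage and maximum height are unreliable substitutes.

Dark cores may also reflect light attenuation, and neither stronger staining nor filling is a proven cure, so validate both against counts. Counts themselves can suffer from poor dispersal, sonication damage and extracellular DNA. Never derive a correction factor from the mismatch, because matrix and cells can vary separately.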